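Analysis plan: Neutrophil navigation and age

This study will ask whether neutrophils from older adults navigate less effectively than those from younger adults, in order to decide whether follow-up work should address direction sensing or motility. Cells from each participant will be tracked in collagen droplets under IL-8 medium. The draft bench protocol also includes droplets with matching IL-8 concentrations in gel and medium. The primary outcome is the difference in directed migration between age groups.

The matched droplets may still contain an outward gradient, possibly through adsorption to collagen. Subtracting their drift could remove real navigation and distort the age comparison.

We will therefore add IL-8-free and gel-only droplets. Each participant's score will be mean outward velocity with IL-8 in the medium alone minus that without IL-8. We will compare these scores between groups, checking that gel-only droplets give inward movement. Matched droplets will supply the speed increase over IL-8-free droplets. Because evidence for the drift is limited, we will report it separately for each group.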